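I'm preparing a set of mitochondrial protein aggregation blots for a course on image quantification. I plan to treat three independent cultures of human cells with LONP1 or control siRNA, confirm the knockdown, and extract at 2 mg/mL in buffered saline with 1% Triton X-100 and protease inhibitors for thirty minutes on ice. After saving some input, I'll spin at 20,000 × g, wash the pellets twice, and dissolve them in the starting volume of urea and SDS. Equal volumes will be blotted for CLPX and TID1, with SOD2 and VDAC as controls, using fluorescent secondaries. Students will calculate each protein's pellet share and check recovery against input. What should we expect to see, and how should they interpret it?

You will probably see CLPX and TID1 mostly in the supernatant of control extracts, with a larger pellet share after LONP1 knockdown, because LONP1 helps keep matrix proteins soluble and removes damaged ones. I am more confident of the direction than the size, which will depend on the depth and duration of depletion. SOD2 should remain largely soluble. VDAC should be mostly extracted too, although some may pellet in both groups.

Incomplete lysis could mimic aggregation, but 1% Triton at 2 mg/mL provides about five times as much detergent as protein by mass, and your controls would reveal intact mitochondria or poorly dissolved membranes. Trapped supernatant should be removed by the two washes, while losses during washing or a pellet that fails to dissolve would appear as poor recovery. Nuclei and cytoskeleton will also sediment, but their bulk matters little when you measure specific bands.

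Knockdown may also raise the total amount of a protein, so a darker pellet band alone could mislead. Calculating the share handles this, and restoring the pellet to the starting volume makes equal loads directly comparable. For the same reason, SOD2 and VDAC serve as checks on fractionation and are not needed as denominators.

Go ahead with your protocol as written. Have students use background-subtracted, unsaturated bands to calculate pellet share as pellet divided by pellet plus supernatant, and recovery as pellet plus supernatant divided by input. They should compare knockdown with control within each of the three cultures. A consistent rise for CLPX and TID1, with steady controls and recovery near 100%, indicates a selective loss of detergent solubility consistent with aggregation. If the controls shift along with them, extraction is the first suspect, and if recovery is far from complete, that sample's share is unreliable.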